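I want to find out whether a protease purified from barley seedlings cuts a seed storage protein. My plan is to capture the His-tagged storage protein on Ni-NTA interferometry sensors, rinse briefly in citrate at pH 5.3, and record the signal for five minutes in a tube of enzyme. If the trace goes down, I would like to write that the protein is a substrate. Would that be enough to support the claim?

I first need a buffer blank and an inactive enzyme control with exactly the sample's history. A fall alone won't support my claim, since intact protein washing off also lowers the signal, and His-tag binding weakens below about pH 6.

With His6-MBP-fluorescent protein substrates in short BLItz runs near pH 5.5, signal falls in a first tube wash and stops falling in a following drop wash. My protein and buffer differ, so this is a risk to check, and I won't use my rinse as background.

I'll start with the whole sequence: 60 seconds in a 250 µL tube, 30 seconds in a 4 µL buffer drop, then digestion in a 4 µL drop.

I'll also pass one loaded sensor through buffer in a tube, drop, fresh tube and fresh drop, for 60 seconds each. If the decline resumes and stops again, I need drops. If the second tube stays flat, either vessel will do. If drops decline too, I'll subtract a matched blank.

I'll claim cleavage only if active enzyme clearly outruns both controls over all five minutes.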